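Keep the 30,000 × g pellet when looking for endocytic cargo

When host vesicles are immunopurified from infected leaves, pathogen effectors co-purify mainly from the 30,000 × g pellet and only weakly from the subsequent 100,000 × g pellet. Treating the slower spin as a clearing step, because coated vesicles are small, throws away the better fraction. Crude blots give no warning, since both pellets clearly contain bait and effector.

This happens with the RFP-tagged Phytophthora infestans RXLR effectors Pi04314 and Avrblb1 in Nicotiana benthamiana, using either clathrin light chain or the endosomal Rab Ara6 as bait. Be alert whenever a protocol discards a medium-speed pellet before capturing vesicles to look for their cargo.

One possible explanation is that effectors travel in larger compartments, such as late endosomes, while those in the 100,000 × g pellet belong to other vesicles, including the pathogen's own. Alternatively, the harder spin may damage vesicles and reduce their capture.

Pellet for 1 h at 30,000 × g and immunopurify from that material first. It yields more co-purified effector than the pellet from a further 1 h at 100,000 × g. This applies to detergent-free extract that has been filtered and cleared at 1,000 × g for 10 min and then 16,000 × g for 40 min, so include those spins to obtain the same fraction. For a GFP-tagged bait, a workable capture is to pre-clear the resuspended pellet with 20 μL of control beads for 1 h, then incubate it with 20 μL of anti-GFP beads overnight at 4 °C.

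Judge association after capture. Crude pellets also contain endoplasmic reticulum, Golgi and chloroplast markers, and even an effector that stays outside host cells. Capture makes these undetectable on blots while retaining the RXLR effector. Probe for those markers, and process an extracellular protein carrying the same tag as the cargo as a negative control.

Pull-downs from the 100,000 × g pellet still recover some effectors and many host proteins, so keep both pellets if you want a full inventory.

With other cargoes, pathogens, hosts or spin schemes, the better fraction could differ, so discard neither pellet until you have compared them. Capture the two separately from one extract cleared at 16,000 × g, and blot eluates from equal amounts of tissue on one gel for cargo, bait and an endoplasmic reticulum marker. Use the fraction that gives more cargo without that marker, and keep both if they are similar.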